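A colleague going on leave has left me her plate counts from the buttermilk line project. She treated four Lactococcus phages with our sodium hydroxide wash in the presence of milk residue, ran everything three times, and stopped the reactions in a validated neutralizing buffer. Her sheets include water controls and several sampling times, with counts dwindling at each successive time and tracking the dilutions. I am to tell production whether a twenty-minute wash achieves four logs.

My first thought is whether lost plaques really mean dead phages. They might not if a product bundles live particles together, because the whole bundle scores once. I would worry about that with a polymeric biguanide, or with any product whose titers bounced around between samples. A sound neutralizer wouldn't reassure me in that case.

But she used sodium hydroxide. Caustic destroys phage particles and gives orderly survival curves, just as her sheets show. I have no reason to book the electron microscope or repeat her plating, so I'll do the normal arithmetic.

For each twenty-minute sample, I'll divide a countable plate's plaques by the volume plated and the total dilution, including the buffer step. Then I'll take log₁₀(water control titer ÷ washed titer) for each run and summarize the three runs. Where even the least diluted plate is blank, I'll use the detection limit and state the result as "greater than."

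I'll keep the four phages separate, because relatives can differ widely in tolerance. Production gets a yes if the toughest one loses at least four logs.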